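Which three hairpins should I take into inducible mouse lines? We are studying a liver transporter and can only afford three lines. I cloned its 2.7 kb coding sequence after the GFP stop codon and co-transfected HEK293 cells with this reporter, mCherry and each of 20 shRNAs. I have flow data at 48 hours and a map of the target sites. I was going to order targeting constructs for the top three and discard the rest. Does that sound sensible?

**Best answer:** Ordering now could leave your best hairpins in the bin. An insert of 2.7 kb can understate knockdown enough to make a good hairpin look mediocre. Sites far from the GFP junction also tend to look weaker, so sharing one reporter does not guarantee a fair order. Rank them on short reporters before committing to mice.

1. Use your map to divide the native sequence into fragments of about 400–650 bp, skipping stretches without sites. This is the change that matters most.
2. Set boundaries that keep sites near GFP, with a few dozen flanking bases around each. Where possible, overlap neighbours so that they share a site.
3. Clone each fragment separately, in the sense orientation, directly after the GFP stop codon in the same backbone.
4. Co-transfect each hairpin with its own fragment's reporter and untargeted mCherry. Baseline brightness can vary, so every fragment needs empty-vector and non-targeting controls.
5. At 48 hours, calculate an index for each colour by multiplying the percentage of positive cells by their geometric mean fluorescence.
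6. Calculate percentage knockdown as 100 × [1 − (G/G₀)/(R/R₀)]. G and R are the green and red indices, and G₀ and R₀ come from that fragment's empty-vector control.
7. Shortlist hairpins above about 75% with R/R₀ near one, since hairpins can change fluorescence nonspecifically.
8. Plot knockdown against distance from the junction and compare shared hairpins between fragments. If distant sites lag or fragments disagree, retest those sites closer to GFP. Count differences smaller than that disagreement as ties.

The size range rests on limited evidence, and fragments may fold differently from the whole message. Confirm your finalists against the native transporter transcript, then order the best three.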